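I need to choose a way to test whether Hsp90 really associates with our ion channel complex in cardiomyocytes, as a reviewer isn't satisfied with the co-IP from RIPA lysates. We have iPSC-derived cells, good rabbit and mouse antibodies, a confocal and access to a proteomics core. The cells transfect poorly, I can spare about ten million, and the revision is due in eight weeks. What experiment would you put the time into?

I'd do a proximity ligation assay, which uses your antibodies, needs no transfection and addresses the worry about binding after lysis.

1. Spend two weeks optimizing rabbit and mouse antibody staining, starting with 50,000 cells per chamber, 4% paraformaldehyde and 0.1% Triton. Both epitopes should face the cytosol.
2. Include single-antibody controls, an unrelated membrane protein paired with Hsp90, and ideally lentiviral channel knockdown.
3. Test 1 µM 17-AAG for one to two hours, checking that channel levels hold.
4. Count puncta blind across three differentiations, using about three million cells altogether.

This shows proximity within roughly 40 nm, so claim association only. If staining is poor or the reviewer wants biochemistry, use the remaining cells for in-cell DSP crosslinking and IP-MS against an IgG control.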